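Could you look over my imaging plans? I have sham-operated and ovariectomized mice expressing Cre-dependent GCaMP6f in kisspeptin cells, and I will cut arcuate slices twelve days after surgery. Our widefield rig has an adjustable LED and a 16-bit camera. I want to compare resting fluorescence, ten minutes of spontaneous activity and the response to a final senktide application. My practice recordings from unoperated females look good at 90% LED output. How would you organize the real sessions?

I would hold off on adopting that 90% setting. Your ovariectomized slices may be several times brighter before you add any drug, and they are likely to respond more strongly to senktide, so their peaks could exceed the camera's range. A constitutive promoter does not protect you, as the brightening can occur without evidently more indicator or more frequent events.

1. Set aside pilot slices from both groups and give them your highest senktide dose. This matters most. Look for clipping in ovariectomized cells and for sham events disappearing into noise.
2. Because you want resting fluorescence, begin every experimental slice with a short recording at one shared setting that saturates neither group. Use event-free frames and subtract background. In your statistics, nest cells within slices and slices within mice.
3. If no shared setting works for events, leave exposure and gain alone and tune the LED until the baseline histograms match. Begin with the 90th percentile of pixel intensity under about 30% of full scale, or roughly 19,700 counts on your camera. The shams may need almost all the light you have.
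4. Write down each setting and measure the power at the sample. You can then approximate the underlying brightness as (fluorescence − camera offset)/(power × exposure).
5. Calculate ΔF/F0 = (F − F0)/F0, with F0 as resting fluorescence, and set event thresholds relative to each cell's noise. Remember that an equal absolute rise looks smaller in a cell with a higher F0.
6. Confirm that no cell saturates at its peak and that adjusted baselines and bleaching are similar between groups.

If you do find brighter cells, measure indicator protein before crediting expression, and obtain calibrated ratiometric or lifetime data before claiming higher resting calcium. The evidence for this effect comes from a single lab and reporter line, so trust your own pilot for its size.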